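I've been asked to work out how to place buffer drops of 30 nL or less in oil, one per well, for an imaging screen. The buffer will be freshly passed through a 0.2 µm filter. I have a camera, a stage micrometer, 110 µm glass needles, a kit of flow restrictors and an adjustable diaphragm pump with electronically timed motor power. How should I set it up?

Clogging shouldn't trouble me, with filtered buffer and an opening that wide.

What I need to think about is that the source starts cold on every shot, against an outlet that stays shut until pushed hard enough. Any such arrangement spends part of a short command just reaching the opening point. A feeble push may get there unpredictably, and need so much extra time that the dose grows.

My pump and the meniscus probably behave this way. Turning the pressure down would leave me near 50 nL, and I'd wrongly declare the job impossible. A steady-flow calculation would mislead me too, since the needle probably never sees full gauge pressure.

Maximum pressure for 10 ms or less is the way to the smallest repeatable drop, about 25 nL, without a restrictor. I'll begin with the bare needle at 10 ms and trim 1–2 ms at a time, sizing replicate drops against the micrometer. Once misses or scatter increase, I'll return to the last good duration and confirm that fresh drops measure under about 385 µm, which is 30 nL.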